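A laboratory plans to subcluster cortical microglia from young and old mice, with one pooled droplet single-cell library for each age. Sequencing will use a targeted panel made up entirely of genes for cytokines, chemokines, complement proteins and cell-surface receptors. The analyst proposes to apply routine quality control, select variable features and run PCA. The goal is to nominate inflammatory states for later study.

**How do these data arise?** Transcripts receive a cell barcode in each droplet, and the assay then reads out a predetermined set of targets. The resulting matrix contains only panel genes, so those are the only genes that can contribute to the principal components or the clusters.

**When would Cmss1 and Cdk8 need attention, and do they here?** In whole-transcriptome droplet data from mouse glia, both can run higher across cell types in one library and distort subclustering. Ordinary exclusion lists miss them, so the default there is to drop them from the variable features while keeping their counts. Neither encodes a cytokine, chemokine, complement protein or surface receptor, however. This panel does not measure them, and they cannot influence its clusters.

**How should the analyst proceed?** There is nothing to add to the exclusions on their account. As in any comparison with one library per group, differences between ages will be leads for replication, which suits the stated goal. The analyst should run quality control, feature selection, PCA and clustering as proposed.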